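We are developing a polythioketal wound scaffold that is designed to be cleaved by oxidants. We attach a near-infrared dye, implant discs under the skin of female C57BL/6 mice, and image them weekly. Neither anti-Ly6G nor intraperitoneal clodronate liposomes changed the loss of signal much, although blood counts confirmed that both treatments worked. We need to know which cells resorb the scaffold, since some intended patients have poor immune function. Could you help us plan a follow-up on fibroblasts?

Hold off on fibroblasts, because phagocytes have not been ruled out. Even when blood looks almost empty, a trickle of working neutrophils may deliver enough oxidant to degrade a scaffold at nearly full speed. Steps 3 and 4 deserve most of your effort.

1. Divide each disc's fluorescence by its early baseline. Record the time to 50% signal and the length of any initial plateau.

2. Count cells in explants early and near the control half-life. Include intracellular Ly6G staining, since the depleting antibody can mask the surface marker. Calculate the residual fraction as the depleted count divided by the control count, and regard even a few percent as possibly sufficient. Do this for macrophages too, because clodronate can clear most blood monocytes while sparing implant macrophages.

3. Remove the function. Implant discs in gp91phox-deficient females on your background and in matched normal females. If the oxidative burst drives resorption, discs in deficient mice should long outlast the controls. Persistence in NSG mice would offer less specific support.

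4. Ablate the cells and let them recover. Irradiate mice, transplant stem cells, and implant discs. Collect some while the signal is flat and others as it begins falling, to see whether resorption starts with neutrophil arrival. Allow for a delay of a few weeks.

5. Implant oxidized alginate in irradiated and healthy hosts. It degrades by hydrolysis, so the rates should match unless irradiation affects clearance more generally.

Today you can report that depleting circulating cells made little difference and that their role is unresolved. A block in step 3, together with resumption on neutrophil return in step 4, would support a key role for functional neutrophils. Both interventions affect other lineages, so specificity would require neutrophil-restricted deletion or rescue with normal neutrophils. The evidence behind this approach is limited to subcutaneous hyaluronic acid, and these tests will show whether it carries over to your polymer.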